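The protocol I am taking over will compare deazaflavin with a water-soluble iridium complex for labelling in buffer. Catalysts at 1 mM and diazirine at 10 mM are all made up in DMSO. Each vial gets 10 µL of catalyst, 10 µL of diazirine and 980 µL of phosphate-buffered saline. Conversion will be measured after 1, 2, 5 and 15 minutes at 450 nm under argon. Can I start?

Both reactions might finish and conceal a difference, but the early time points address that. There remains the use of one medium for two kinds of catalyst, which can pick the winner by suiting it better. In neuroscience, even a common rule for selecting time points can decide whether recorded or simulated cells show the clearer pattern.

The solvent is known to penalise deazaflavin when it is half DMSO, as when dissolving a hydrophobic rival. The illuminated catalyst then produces dimethyl sulfone, decomposes sooner and scores too low. My volumes give 20 µL per millilitre, or 2%, a carryover it tolerates, and this rival is at home in water.

I will keep the recipe, sparge for the usual 10 minutes and run both catalysts in the same buffer.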